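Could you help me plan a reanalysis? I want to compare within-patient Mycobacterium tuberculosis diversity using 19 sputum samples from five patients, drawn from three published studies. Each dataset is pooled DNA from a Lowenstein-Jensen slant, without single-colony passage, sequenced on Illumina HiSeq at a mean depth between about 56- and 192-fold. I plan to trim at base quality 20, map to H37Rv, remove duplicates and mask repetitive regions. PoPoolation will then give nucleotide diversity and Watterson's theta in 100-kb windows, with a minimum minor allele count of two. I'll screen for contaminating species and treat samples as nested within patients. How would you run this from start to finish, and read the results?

PoPoolation treats any allele seen twice as real, and its sampling corrections do not remove sequencing errors. Two reads represent 3.6% at 56-fold but 1% at 192-fold, so deeper samples admit more rare variants and more errors.

Could that rival the biology? Assuming roughly 0.1% error, about 5 sites per 10,000 would pass falsely at 56-fold, versus 60 at 192-fold. That means thousands of false sites per genome, against perhaps tens to hundreds of real ones. As planned, your ranking would probably reflect depth and run quality, especially for theta.

Screen for contaminants, trim, map, deduplicate and mask as proposed, also excluding indel flanks and poor alignments. Then subsample without replacement to uniform coverage, around 40- to 50-fold, using sites adequately covered in every sample. Repeat the subsampling, calculate both statistics, and rerun with higher minimum counts and strand support.

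Summarise by patient, comparing within studies first, since equal depth does not equalise error rates. Trust differences that survive stricter filtering, and read them as relative diversity after culture in five patients.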